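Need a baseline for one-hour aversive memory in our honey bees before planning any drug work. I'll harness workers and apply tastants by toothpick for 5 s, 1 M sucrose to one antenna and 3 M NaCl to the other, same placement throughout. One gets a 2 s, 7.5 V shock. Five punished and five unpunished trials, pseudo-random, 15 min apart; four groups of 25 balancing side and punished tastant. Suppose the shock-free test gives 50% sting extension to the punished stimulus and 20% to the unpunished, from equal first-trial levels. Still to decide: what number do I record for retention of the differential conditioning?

The response to the unpunished stimulus captures sensitisation, generalisation and any stinging provoked by the toothpick, so the learned part is the difference between your two test responses. Equal starting levels and balancing of the punished tastant make an innate reaction to strong salt an unlikely explanation for that difference.

One concern is that each bee could use antenna side as well as taste, and counterbalancing across bees does not remove that cue. Sucrose at 1 M and NaCl at 3 M are strong, very different stimuli, while the touch is the same on both sides, so taste probably contributes substantially. More importantly, even a large contribution from side would still be memory of which stimulus predicted shock. It would matter for a claim about taste discrimination itself, for which you would swap sides at test, but it does not alter your retention score.

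I also considered fatigue and adaptation. Ten trials 15 minutes apart span about 135 minutes, so the test comes a little over three hours after training begins, which fed, harnessed workers normally tolerate. Each bee receives only 10 seconds of shock in total, and taste receptors have minutes to recover from each 5-second contact. General fatigue would tend to lower both responses and would not create a preference for the punished stimulus. Checking the sting reflex with a shock after the test will identify exhausted bees.

Record 30 percentage points, from 50% minus 20%, as your one-hour retention of differential conditioning, and keep both raw percentages beside it. With 100 bees, that is 50 responders against 20, compared by McNemar's test because the responses are paired. If you also want the proportion responding only to the punished stimulus, count it from individual records, since these totals allow anything from 30% to 50%.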